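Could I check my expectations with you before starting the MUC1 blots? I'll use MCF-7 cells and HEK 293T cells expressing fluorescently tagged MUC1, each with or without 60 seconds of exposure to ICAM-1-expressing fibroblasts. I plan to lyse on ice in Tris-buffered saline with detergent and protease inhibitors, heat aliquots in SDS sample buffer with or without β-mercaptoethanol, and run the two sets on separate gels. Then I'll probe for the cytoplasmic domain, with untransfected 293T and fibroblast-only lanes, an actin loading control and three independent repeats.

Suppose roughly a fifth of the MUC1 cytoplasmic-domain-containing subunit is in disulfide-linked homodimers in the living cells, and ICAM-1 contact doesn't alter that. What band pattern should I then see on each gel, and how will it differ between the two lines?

I picture a dimer as the membrane dissolves. Could its disulfide break? Glutathione and thioredoxin are immediately diluted and chilled, then SDS unfolds the enzymes. Disulfides ordinarily survive brief heating, and separate gels prevent mercaptoethanol from diffusing across. Losing most of the dimer seems unlikely.

Meanwhile, the monomers wait with free cysteines in aerated lysate and could form extra links. Cold and dilution limit this, so I would expect it to affect the proportion more than the pattern. I would add roughly 20 mM N-ethylmaleimide at lysis before trusting the percentage.

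On the non-reducing gel, I expect a major monomer band and a weaker dimer carrying roughly a fifth of the signal. Because MUC1's large extracellular subunit separates in SDS, MCF-7 should give a monomer cluster at roughly 20–25 kDa and dimer at 40–50 kDa. In 293T, a fluorescent protein on the cytoplasmic subunit shifts these to roughly 50 and 100 kDa, whereas a tag on the large extracellular subunit would leave them near the MCF-7 positions. With mercaptoethanol, the dimers should collapse into monomers in both lines. ICAM-1 should change nothing, and the untransfected and fibroblast lanes should be essentially blank for MUC1.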